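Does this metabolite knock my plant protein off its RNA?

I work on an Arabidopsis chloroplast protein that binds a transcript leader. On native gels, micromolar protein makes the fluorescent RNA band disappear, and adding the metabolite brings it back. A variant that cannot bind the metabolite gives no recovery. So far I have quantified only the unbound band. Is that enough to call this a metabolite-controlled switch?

Not yet. A metabolite that stops protein and RNA from precipitating together also restores that band, and your variant would be unresponsive either way.

Quantify soluble complex, wells, smear, and unbound RNA separately against the RNA-only lane, counting any shortfall as missing. Release drains the complex, whereas solubilization drains the well or missing signal.

Then spin out precipitate, confirm that little material is lost, and measure Kd in solution with no metabolite, saturating metabolite, and a nonbinding analogue. Claim a switch only if the weakening clearly exceeds replicate error and the analogue's effect.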